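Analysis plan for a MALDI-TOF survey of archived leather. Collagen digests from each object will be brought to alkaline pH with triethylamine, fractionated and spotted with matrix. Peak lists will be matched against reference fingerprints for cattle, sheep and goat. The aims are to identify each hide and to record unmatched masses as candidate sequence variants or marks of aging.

Peaks 26.016 Da above a reference peptide will first be treated as possible reagent artifacts. Triethylamine, however fresh, can carry acetaldehyde that condenses with N-termini, so direct matching could suggest false variants. We will pretreat the base with 7–9 mol% n-propylamine for 20 minutes at room temperature before it touches any digest. Because adduct yields under these conditions are unknown, one digest will also be prepared with untreated base and without base. Peaks unique to the untreated preparation and showing this shift will be excluded from the candidate list.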